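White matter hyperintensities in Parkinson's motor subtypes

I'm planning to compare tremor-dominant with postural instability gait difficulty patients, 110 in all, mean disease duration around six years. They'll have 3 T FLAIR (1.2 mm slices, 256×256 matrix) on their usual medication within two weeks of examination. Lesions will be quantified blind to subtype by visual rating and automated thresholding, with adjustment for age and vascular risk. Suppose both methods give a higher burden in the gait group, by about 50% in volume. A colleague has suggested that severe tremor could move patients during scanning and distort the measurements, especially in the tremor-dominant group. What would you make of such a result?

Let's start with what FLAIR sees: tissue water with a long T2, once the CSF signal is suppressed. Both methods read the same bright voxels, so their agreement cannot exclude an image artefact. Motion can blur small lesions away, but it can also add bright ghosts that thresholding counts as lesions.

Now suppose the true burdens were equal. We would need motion to erase a third of the tremor group's lesion volume. Yet parkinsonian tremor mainly affects the limbs, these patients are medicated, and their heads are padded. Most volume also sits in larger lesions that survive mild blurring. A loss that big should leave obviously degraded scans, with the difference disappearing among the clean ones. We can check with a blind motion rating, but I would expect little change.

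Could something else brighten the gait group's white matter? Age and vascular risk are the main candidates, and we have adjusted for both. Imperfect adjustment might leave some excess, but probably not 50%.

We should therefore read this as a real association between greater lesion burden and the gait subtype, with tremor artefact an unlikely explanation. It fits lesions contributing to gait and balance impairment, although one scan per patient cannot establish causation.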